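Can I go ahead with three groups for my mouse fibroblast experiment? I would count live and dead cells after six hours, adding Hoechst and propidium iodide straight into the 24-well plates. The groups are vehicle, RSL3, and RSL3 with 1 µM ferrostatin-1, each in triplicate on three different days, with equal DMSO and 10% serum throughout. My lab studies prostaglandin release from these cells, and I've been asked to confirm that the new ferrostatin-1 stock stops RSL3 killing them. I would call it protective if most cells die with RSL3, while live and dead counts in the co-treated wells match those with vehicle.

If the co-treated wells look like vehicle while RSL3 alone kills most cells, little besides protection could explain it. Dead cells lost during washing can make a damaged culture look healthy, but you are adding the dyes directly, and any cells that detached or disintegrated would still leave a shortfall in the live count. Extra proliferation could not replace most of a fibroblast population in six hours. Ferrostatin-1 somehow masking the propidium iodide signal is also implausible at 1 µM. With DMSO and serum matched, neither can account for the difference, and repeating on three days makes a chance dosing error an unlikely source of rescue.

If the co-treated cells die, the stock might be inactive, too dilute or itself toxic. A group given ferrostatin-1 alone would help distinguish toxicity from the other two, but all three mean that the stock has failed at its working concentration and should not be used. If rescue succeeds, matching the vehicle counts already excludes appreciable toxicity over this period. That fourth group would matter if you were measuring prostaglandin release, which an antioxidant could alter on its own, but it would not change this decision about survival.

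You might instead see little death anywhere, because serum antioxidants or high cell density can blunt RSL3, or because six hours is too short for these cells. The wells given RSL3 alone would reveal that immediately, and your requirement that most of those cells die prevents you from mistaking a weak challenge for protection. Ferrostatin-1 could also merely delay death beyond the endpoint, but preventing otherwise extensive killing for six hours is sufficient evidence that the stock is active.

Your criterion therefore covers the plausible ways of passing a bad stock, and the remaining ambiguity would not affect what you do with it. Go ahead with the three groups as planned.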